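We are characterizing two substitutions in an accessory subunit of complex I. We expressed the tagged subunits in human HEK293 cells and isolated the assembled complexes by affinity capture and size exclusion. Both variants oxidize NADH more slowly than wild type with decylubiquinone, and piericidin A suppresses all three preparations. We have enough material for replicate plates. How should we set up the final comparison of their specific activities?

Keep NADH as your donor and run the standard inhibitor-controlled assay. A different donor is needed when the source organism has the alternative dehydrogenase NDH2, as Yarrowia does. That enzyme can follow complex I through affinity and size-exclusion columns, lending inactive variants an activity that piericidin cannot block. Deamino-NADH solves the problem because NDH2 essentially does not oxidize it. Your complexes come from human cells, which have no NDH2 to carry over, so switching offers no such benefit.

Assay equal amounts of each enzyme with 200 µM NADH and 200 µM decylubiquinone, with and without 1 µM piericidin. Keep lipid, detergent and temperature identical, and put wild type on every plate. Fit the linear part of A340 minus A380.

Specific activity in µmol/min/mg is |ΔA/min| / (4.81 mM⁻¹ cm⁻¹ × path length in cm × enzyme concentration in mg/mL). Since all three enzymes respond to piericidin, subtract their inhibited rates as usual. Repeat with independent preparations, and report each variant as a fraction of wild type with its uncertainty.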